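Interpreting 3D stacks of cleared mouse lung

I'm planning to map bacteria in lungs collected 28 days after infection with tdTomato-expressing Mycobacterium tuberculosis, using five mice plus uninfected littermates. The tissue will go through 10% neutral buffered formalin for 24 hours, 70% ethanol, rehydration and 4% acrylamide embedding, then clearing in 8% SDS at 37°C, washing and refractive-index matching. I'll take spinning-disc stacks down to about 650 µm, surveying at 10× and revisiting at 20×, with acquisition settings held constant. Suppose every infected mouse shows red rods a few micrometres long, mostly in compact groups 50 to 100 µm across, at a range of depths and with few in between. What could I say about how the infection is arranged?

You could say that, at 28 days, the bacteria in the lung you sampled are strongly clustered. They lie mainly in discrete groups about 50 to 100 µm across, at various depths within the outer 650 µm or so of the imaged specimen, with few detectable bacilli between groups, and the pattern is consistent across five mice.

That reading depends on the red objects being bacteria, and fixed lung does autofluoresce. To mislead you, though, the background would have to take the form of many rods of bacterial size, gathered into groups. Elastin and collagen appear as long fibres or sheets, red cells as discs, and the pigment in macrophages, including those in inflamed tissue, as rounded granules or a diffuse glow. None is a good match for what you would see at 20×, and the uninfected littermates, imaged with the same settings, will show you the normal tissue background directly. The bacteria's own fluorescence is weak and mainly blue-green, and any that reached the red channel would still be marking bacteria. Autofluorescence therefore does not change the interpretation.

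The geometry is informative too. A macrophage is roughly 15 to 20 µm across, so each group spans several cell diameters. That fits local multiplication and spread among neighbouring cells, as expected in developing lesions at four weeks. Finding groups at many depths shows that they lie within the tissue and are not simply deposits on its surface. Because individual rods are visible, the sparse regions between neighbouring groups at the same depth are also meaningful.

To put numbers on the arrangement, report group diameter, groups per cubic millimetre imaged, nearest-neighbour distances and the fraction of bacterial signal within groups. Summarize each measure per mouse, so that the five animals are your replicates.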